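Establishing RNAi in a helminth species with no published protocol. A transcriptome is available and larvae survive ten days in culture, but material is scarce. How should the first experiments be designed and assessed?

Use the first larvae to show that dsRNA gets in and lowers a transcript, leaving phenotypes for later. Before spending any, search the transcriptome for Dicer, Argonaute and uptake genes. Missing SID homologues needn't stop you, since transcriptomes are incomplete and some species respond without them.

Choose two or three well-expressed larval genes, favouring accessible tissues such as the gut or surface and orthologues silenced in related species. Make 300 to 500 bp dsRNAs, avoiding matches of about 20 bases to other transcripts, with GFP or mCherry as the control. Validate qPCR primers outside the dsRNA regions and two reference genes, then find the fewest larvae that give reproducible Cqs. That number sets your well size.

Begin by soaking in 50 to 100 µl at up to about 100 µg/ml for a flatworm, or nearer 1 mg/ml if yours is a nematode. Keep serum low for the first day and leave the dsRNA in, replenishing it at feeds. Use three wells per group and harvest on day 4 or 5, while the larvae are still healthy. Pooling the target dsRNAs saves material at this stage. Give a few spare larvae fluorescent dsRNA alongside an unlabelled control, remembering that signal in the gut lumen only proves swallowing.

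I'd call it promising at 50% knockdown or more against the irrelevant control, with stable reference genes and similar survival. Confirm each hit singly, in three independent batches and with a second, non-overlapping dsRNA. Then sample days 2, 4 and 7, lower the dose, and add a protein assay and blinded phenotype scoring. Stable proteins may outlast your ten days, so a normal appearance doesn't mean failure.

If soaking fails, try electroporation for a flatworm, starting near 125 V for 20 ms in a 4 mm cuvette and checking survival first. For a nematode, try stimulating ingestion with octopamine or serotonin. After that, try siRNAs or another life stage, as some species respond poorly whatever the delivery.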